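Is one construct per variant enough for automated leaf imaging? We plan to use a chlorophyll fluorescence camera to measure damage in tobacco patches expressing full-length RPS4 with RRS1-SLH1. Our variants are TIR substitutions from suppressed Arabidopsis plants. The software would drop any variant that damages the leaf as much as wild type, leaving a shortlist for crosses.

Use two, because a camera can faithfully record death from a candidate worth keeping. By visual scoring, suppressor-derived A38V and L101F still kill tobacco in full-length RPS4 with RRS1, but abolish killing by the TIR domain alone.

Add each change in GFP-tagged residues 1–250, without partner or effector, beside the wild-type fragment. Blot both formats at two days and image at three, checking your new readout against visible death. Have the software shortlist any normally accumulating variant that fails in either format, and let the crosses determine which cause suppression.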